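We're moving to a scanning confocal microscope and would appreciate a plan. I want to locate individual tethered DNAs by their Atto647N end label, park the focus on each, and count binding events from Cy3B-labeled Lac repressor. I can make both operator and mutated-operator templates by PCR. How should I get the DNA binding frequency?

Most people would subtract counts from a blank position, but that misses any protein sticking to the DNA's dye. Atto633 apparently attracts Atto565-Tris-NTA-labeled TFIID on polystyrene-coated glass; whether your combination behaves similarly is uncertain.

Put a unique restriction site in the labeled primer and tether the opposite end. Map dye-labeled mutant DNA in two matched chambers, digest one, mock-digest the other, and wash. Add repressor at equal concentration for equal time. If uncut DNA collects clearly more events, routinely cut between mapping and adding protein. If they match, keep the label.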